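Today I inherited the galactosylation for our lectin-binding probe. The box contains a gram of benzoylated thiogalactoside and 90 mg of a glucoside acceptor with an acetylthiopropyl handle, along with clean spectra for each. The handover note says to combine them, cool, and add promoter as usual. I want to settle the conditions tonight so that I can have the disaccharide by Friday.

I must activate the donor before it ever meets the acceptor. That handle is a thioester, which the promoter probably attacks too, so following the note could leave me with mere traces. I will give the donor AgOTf (3 equivalents) and p-toluenesulfenyl chloride (exactly 1.0) at −78 °C, wait for its TLC spot to disappear, and only afterward add acceptor (0.9) and warm to −20 °C. With the promoter spent, something like 70% is within reach. There is little precedent, so I will try 10 mg and check that the handle survives.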